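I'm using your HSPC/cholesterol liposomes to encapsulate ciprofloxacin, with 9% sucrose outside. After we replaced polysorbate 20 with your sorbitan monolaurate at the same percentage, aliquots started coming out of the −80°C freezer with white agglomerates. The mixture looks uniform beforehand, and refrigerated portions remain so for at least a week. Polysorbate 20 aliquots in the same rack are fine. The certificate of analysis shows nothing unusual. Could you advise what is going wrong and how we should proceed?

The most likely cause is the surfactant change, and I would return to polysorbate 20 for anything you need to freeze. Sorbitan monolaurate can make these liposomes agglomerate on freezing even with sucrose present. As ice forms and crowds the liposomes together, they can aggregate or fuse, and the surfactant itself may separate. That fits both your stable refrigerated portions and a normal certificate. Why some surfactants do this is unclear, and even the closely related polysorbate 80 can cause it, so test-freeze any substitute. Brij 30 is an alternative, though it enlarges the vesicles somewhat.

A less likely possibility is that leaked ciprofloxacin is precipitating, as it is poorly soluble near neutral pH. Phosphate buffer can contribute because its pH shifts on freezing, so consider histidine at about pH 6 if you use it.

To distinguish these, freeze four small samples overnight in your sucrose medium: the full formulation, drug-free liposomes with sorbitan monolaurate, that surfactant alone, and loaded liposomes without surfactant. Solids in the surfactant-only tube indicate separation, while clumps in the drug-free liposomes implicate the surfactant and lipid together. If only drug-containing samples fail, examine the solids under polarised light and assay them for ciprofloxacin. Needles that dissolve in dilute acid suggest drug.

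If you need to keep sorbitan monolaurate, the simplest option is storage at 2 to 8°C, checking size and free drug over the period you need. If freezing is essential, try a half and a quarter of the current level, or replace half or more with polysorbate 20, though either may still clump. Use about 4 mg of sucrose per mg of lipid, freeze small aliquots and thaw them quickly, only once. Inspect immediately and after thirty minutes, and use promptly, since leaked drug can crystallise even at pH 6.

Please don't use or filter the affected aliquots, as their dose will be unreliable. Check encapsulation and release even in those that look fine, since freezing can crystallise ciprofloxacin inside the vesicles. After thawing, polysorbate 20 or Brij 30 mainly adds a burst of free drug, while the rest releases at roughly half the unfrozen rate, so avoid freezing if you need faster release throughout. If the surfactant-free sample also clumps, try more sucrose per lipid, and send us the lot numbers and concentrations if the problem persists.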